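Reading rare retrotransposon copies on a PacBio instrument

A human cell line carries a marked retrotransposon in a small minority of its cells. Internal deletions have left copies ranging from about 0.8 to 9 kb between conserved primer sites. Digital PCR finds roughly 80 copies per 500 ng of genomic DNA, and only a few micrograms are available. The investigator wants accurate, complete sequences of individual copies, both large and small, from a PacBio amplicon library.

Amplify all sizes together in four purified rounds of ten cycles. Separating sizes first may seem necessary, since guessed gains of 1.9 and 1.5 per cycle compound to roughly a 10,000-fold excess of short products over 40 cycles. That forecast is far too pessimistic for a reaction that is repeatedly cleaned and restarted, and fractionation wastes scarce molecules. Fresh reagents and removal of primer artifacts probably sustain the long products, although the mechanism is unproven.

1. Set up about six independent 50 µl reactions, each with 500 ng of DNA, LongAmp Taq and outer primers. Run six cycles and clean with 1.0× beads.
2. Tag both ends in two cycles with nested primers bearing unique molecular identifiers (UMIs) and universal tails. Clean with 0.9× beads in a buffer favoring fragments above 1.5–2 kb.
3. Amplify all the tagged product with universal primers for ten cycles, extending for ten minutes at 65°C.
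4. Clean with 1.0× beads, elute in 30 µl, and move 10 µl into fresh mix. Continue until four rounds are complete.
5. Inspect a gel, expecting multiple bands up to full length. Brightness reflects mass, so calculate input as fmol ≈ 1,515 × ng / mean length in bp, and check the library kit's requirement.
6. Sequence with filters that admit the shortest target. Group reads by UMI pair, discard chimeric pairings, and build consensus sequences.
7. Merge similarly sized sequences above 99.5% identity, because one pre-amplified template acquires several UMIs. Only recurrence across reactions indicates multiple original copies.

The amplification precedes library preparation, so the reasoning holds for either PacBio or nanopore sequencing. Expect to recover a little over a tenth of the input copies. Nearly identical copies will merge, primer mismatches cause dropouts, and a preserved size range does not establish unbiased abundance. Experience is limited, so compare deduplicated lengths with a small limiting-dilution set, and fractionate only if long products are missing.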